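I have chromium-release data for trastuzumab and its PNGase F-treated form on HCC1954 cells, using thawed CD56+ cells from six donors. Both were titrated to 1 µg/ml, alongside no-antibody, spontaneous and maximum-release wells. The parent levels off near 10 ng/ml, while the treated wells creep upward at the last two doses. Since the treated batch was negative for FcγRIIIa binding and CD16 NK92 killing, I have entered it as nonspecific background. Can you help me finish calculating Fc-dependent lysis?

A quick subtraction could understate your high-dose Fc-dependent killing by up to about 40%. The rise you describe is what weakened antibody looks like with primary effectors, whose sensitivity far exceeds that of NK92 cells. Expect deglycosylated trastuzumab to lie roughly 200-fold to the right, beginning its climb about where the parent levels off.

Recalculate each well as 100 × (sample counts − spontaneous counts)/(maximum counts − spontaneous counts). Take away that donor's no-antibody lysis, and plot the two antibodies as separate responses. Fit the parent with a four-parameter logistic model. Because the treated curve has no plateau, its fitted EC50 and maximum would be approximate. Give its lysis at 1 µg/ml instead, together with the ratio of concentrations at which the two antibodies produce equal lysis. Describe it as silent only where it sits on the baseline.

To test Fc independence, add F(ab')2 fragments or CD16 blockade, plus antibody-treated targets without effectors. Check the digest too. Many weak Fc contacts might explain the killing, but that is unproven, and about 0.5% undigested antibody could look similar.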